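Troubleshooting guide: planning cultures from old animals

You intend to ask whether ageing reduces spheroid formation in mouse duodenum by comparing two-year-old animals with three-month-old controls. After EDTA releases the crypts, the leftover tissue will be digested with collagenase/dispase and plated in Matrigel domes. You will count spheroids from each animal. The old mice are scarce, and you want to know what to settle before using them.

Let the cells attach to set Matrigel before covering them. Spread the strained, washed digest in liquid ENR (EGF, Noggin and R-spondin medium), allow 1 h at 37°C in 5% CO2, and draw off the liquid and loose material. Overlay with Matrigel, let it set and add ENR with 10 µM Y-27632.

This sandwich is dependable for proximal intestine at 8–16 weeks, whereas domes are reported to fail for roughly two mice in three. An empty dome therefore cannot be blamed on ageing.

The advantage has not been shown in old mice. Split digests from four to six of them equally between domes and sandwiches, using one gel lot. Move both to basal medium at 48 h and count clear cysts on day 6. Confirm persistence after replating without growth factors or mesenchymal cells, which can make ordinary organoids cystic.

If both formats fail, review the segment, digestion and viability. Use sandwiches for both ages if they rescue old digests or give clearly more spheroids. If domes do equally well in old mice, they can serve for deriving old lines, but keep the age comparison in sandwiches so that the young controls grow reliably.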